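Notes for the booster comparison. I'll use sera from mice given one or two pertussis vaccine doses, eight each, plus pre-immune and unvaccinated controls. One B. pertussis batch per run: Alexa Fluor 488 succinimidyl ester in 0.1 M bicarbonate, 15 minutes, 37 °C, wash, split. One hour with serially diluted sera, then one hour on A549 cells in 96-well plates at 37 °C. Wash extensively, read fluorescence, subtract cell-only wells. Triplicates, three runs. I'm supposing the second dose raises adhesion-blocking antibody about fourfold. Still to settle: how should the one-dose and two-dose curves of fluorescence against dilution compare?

The succinimidyl ester reacts with surface amines, including lysines on adhesins such as filamentous haemagglutinin, and adds negative charge, so labelled bacteria might stick somewhat differently. To spoil this comparison, though, labelling would have to all but abolish specific adhesion or destroy the epitopes that the blocking antibodies recognise. A brief reaction on whole cells normally modifies only a fraction of the available lysines, making either unlikely. I'm also splitting one labelled batch across all the sera, so a modest change in stickiness alters the height of both curves together and leaves their relative positions intact. The labelling can stay as planned.

Both curves should rise as the serum is diluted. Concentrated immune serum will block attachment and give low fluorescence, while very dilute serum will let the signal climb to the level of the pre-immune and unvaccinated controls, which should stay high and fairly flat.

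The two-dose curve should be shifted about fourfold towards greater dilution, which is two steps in a twofold series. For illustration, if one-dose sera give half-maximal inhibition at 1:100, two-dose sera should do so near 1:400. At intermediate dilutions the two-dose wells will be dimmer. The curves will meet at the dilute end, and may share a floor if both saturate blocking.

I'll normalise to the control sera within each run, fit a midpoint titre for each mouse and compare the groups of eight, expecting a geometric mean ratio of about four.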